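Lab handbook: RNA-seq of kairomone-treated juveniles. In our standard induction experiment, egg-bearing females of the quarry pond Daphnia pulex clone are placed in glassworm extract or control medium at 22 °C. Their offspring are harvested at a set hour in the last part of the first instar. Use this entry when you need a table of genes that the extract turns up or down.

A quick treated-versus-control table can report molting genes as kairomone targets. Even carefully timed broods can separate into molt sub-stages, and when treated broods trail, rising genes seem repressed and falling genes seem induced.

1. Freeze and sequence broods separately, with similar sibling numbers and some spares. Pooling hides phase, and matching costs samples.
2. Read kkv and nvd1 in every library. They pass from low in postmolt to high in premolt, revealing what the clock cannot.
3. Mark their levels on a PCA of about 500 highly variable genes to assign sub-stages. Do this every time, because the evidence comes from one clone and timing varies with clone and temperature.
4. Compare treatments only within sub-stages holding replicates of each. This is the main protection, since sub-stage can outweigh the extract. Report imbalance and exclusions, and exclude nothing if there is no split.
5. Define phase as PC1 of the markers' variance-stabilized counts, and test `~ phase + treatment` against `~ phase` by likelihood ratio. This absorbs leftover timing differences.
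6. Confirm that phase overlaps between groups, since otherwise it cannot be separated from treatment. Compare fold changes before and after adjustment to see which depend on it.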